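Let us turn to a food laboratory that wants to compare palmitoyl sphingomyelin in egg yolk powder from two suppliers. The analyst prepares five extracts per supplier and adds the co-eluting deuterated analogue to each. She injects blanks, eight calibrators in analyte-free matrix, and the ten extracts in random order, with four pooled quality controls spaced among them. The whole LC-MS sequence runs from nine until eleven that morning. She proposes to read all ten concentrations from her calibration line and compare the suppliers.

Is that enough? Think about when a single line lets us down. Across several plates or days, the response of a lipid relative to its deuterated analogue can change, and sphingolipids are the usual examples. Results are then multiplied by roughly the current slope over the old one. In such runs we include a curve with each plate and use the closest in time.

But look at her clock. Everything went through in two hours, so every extract already has a fresh curve beside it. There are no intervening days for that calibration to go out of date. Her proposal is right, and we proceed normally.

First, inspect the peaks and confirm that the blanks show negligible background and carryover.

Second, divide each analyte area by its internal standard area. Call that ratio R.

Third, fit the calibrators to R = a + bC, where C is concentration, using weights of 1/C. For exploratory work, ask for r² above 0.99 and at least six calibrators that calculate back to within 25% of their assigned values. A regulated test would demand tighter limits.

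Fourth, convert every extract and control with C = (R − a)/b, using that same line throughout. Make sure they fall inside the calibrated range.

Fifth, look over the four controls in injection order, as you would in any assay. They should be level, and their standard deviation should be no more than a quarter of their mean.

Sixth, multiply each concentration by the extract volume and any dilution factor, and divide by the mass of powder.

Finally, report the difference between the supplier means with its confidence interval, remembering that a claim about suppliers needs independent lots of powder. She has no reason to add further curves or apply a time correction.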